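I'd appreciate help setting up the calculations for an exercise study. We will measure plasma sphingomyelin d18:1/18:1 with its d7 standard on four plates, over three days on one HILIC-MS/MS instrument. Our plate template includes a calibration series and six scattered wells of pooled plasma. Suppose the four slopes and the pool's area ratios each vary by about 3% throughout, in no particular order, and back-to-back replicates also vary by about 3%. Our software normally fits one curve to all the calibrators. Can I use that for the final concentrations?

Yes, with those readings the pooled curve is adequate. Long HILIC batches can develop slope drift, particularly for sphingolipids, even against a deuterated analogue. When slopes and quality control (QC) ratios move together, each sample should be calculated from its nearest curve. In your case, both would vary no more across three days than replicates do, so there would be no shift to correct, whether from run time or plate preparation.

You can process the batch as usual:

1. Review the integration of the analyte and d7 peaks, and check the blanks for carryover.
2. Divide the analyte area by the d7 area for every calibrator, pooled plasma QC and study sample.
3. Save a plot of the four slopes and the QC ratios in injection order, with the replicate scatter marked. This records why one calibration applies to these plates on this instrument.
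4. Fit one line to the calibrators from all four plates, using your method's normal weighting. Confirm that the back-calculated calibrators meet your usual acceptance limits.
5. Calculate each concentration as (area ratio − pooled intercept)/pooled slope, and apply any dilution factor. Handle samples outside the calibrated range under your normal repeat procedure.
6. Convert all 24 QCs with that same line. Their coefficient of variation is 100 × standard deviation/mean, and it should be near the 3% you describe. Compare it with the precision your exercise comparison needs.
7. State in the methods that a pooled calibration was used and that slopes and QC ratios stayed within replicate scatter.

Switching to the nearest curve would bring no expected gain here, since its benefit comes from following a shift shared by samples and calibrators. Keep the same plate template for future batches, and report this one from the software's single fit.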